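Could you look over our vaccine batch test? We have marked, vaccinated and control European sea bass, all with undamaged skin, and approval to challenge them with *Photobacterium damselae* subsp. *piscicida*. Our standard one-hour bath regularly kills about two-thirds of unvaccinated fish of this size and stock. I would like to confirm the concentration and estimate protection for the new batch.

Keep your standard bath. Immersion becomes unreliable when intact yellowtail kingfish are exposed for just a couple of minutes, and there a small tail cut is used to make mortality follow dose. Your hour-long exposure already produces dependable mortality in intact sea bass, so wounding is unnecessary.

Pilot concentrations around your usual one in unvaccinated fish from this cohort, and choose one giving 60–80% mortality. Verify it by plate count, expose both groups identically, and divide them evenly among replicate tanks. Report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).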